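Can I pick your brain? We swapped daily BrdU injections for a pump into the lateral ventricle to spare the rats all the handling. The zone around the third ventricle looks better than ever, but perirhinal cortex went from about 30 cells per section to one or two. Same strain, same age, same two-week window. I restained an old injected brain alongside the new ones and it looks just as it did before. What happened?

Almost certainly the BrdU is no longer reaching perirhinal cortex. Injected BrdU arrives through capillaries everywhere in the brain, whereas ventricular BrdU follows the CSF and penetrates only a short distance before being taken up or cleared. That gives excellent labeling around the third ventricle and very little in cortex several millimeters away. Whatever escapes into the blood is too dilute to help. Your restained brain shows that the staining protocol still works.

You can check this with sections you already have. Count BrdU cells from the ventricular wall outward, and stain perirhinal cortex from both cohorts for Ki67. A steep BrdU gradient with similar Ki67 counts confirms a delivery problem. If Ki67 has also dropped, consider a real change from surgery or altered handling, though a fall of this size would be surprising. If Ki67 staining is poor throughout the new brains, check their fixation.

For the next cohort, go back to systemic delivery. To keep handling low, I'd use drinking water at 0.8 to 1 mg/ml, in light-protected bottles replaced every two or three days. Track intake and body weight, since rats may dislike the taste. A little sweetener helps, provided all groups get it and it won't interfere with your behavioral tests. Dose will vary between animals, so pilot three or four against your old injection schedule.

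A subcutaneous pump gives steadier exposure, but check the arithmetic first. A 2 ml, two-week pump delivers about 120 µl a day, so at 20 mg/ml a 300 g rat receives only 8 mg/kg daily, well below the usual 50 mg/kg injection. If direct comparison with your earlier data matters most, return to injections and habituate the rats for a week beforehand.

I wouldn't raise the ventricular concentration, which risks toxicity near the ventricle without fixing the gradient. The pump brains remain useful for periventricular questions, but don't pool their counts with the injected ones or interpret the cortical loss as reduced proliferation.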